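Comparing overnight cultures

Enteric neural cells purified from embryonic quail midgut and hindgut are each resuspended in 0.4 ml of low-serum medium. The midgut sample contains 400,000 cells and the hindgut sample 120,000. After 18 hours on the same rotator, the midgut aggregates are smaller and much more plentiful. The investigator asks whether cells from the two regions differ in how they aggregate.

Concluding that midgut cells adhere less well could mistake crowding for a regional difference. The cultures began at 1.0 and 0.3 million cells/ml. Although aggregate growth is self-limiting, diameter tends to fall above roughly 0.5 million cells/ml, so number rises faster than input.

Count the cells after recovery from sorting, adjust both samples to 0.3 million cells/ml and repeat in equal volumes. Attribute to region only differences that persist across preparations. Support for the density effect is limited, so check it by also running midgut cells at both concentrations.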